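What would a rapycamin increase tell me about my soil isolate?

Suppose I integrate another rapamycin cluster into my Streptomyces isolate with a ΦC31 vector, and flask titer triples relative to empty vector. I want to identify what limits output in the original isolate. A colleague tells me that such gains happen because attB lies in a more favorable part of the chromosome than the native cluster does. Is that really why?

That is possible, but it isn't settled. Integration site can change a heterologous cluster's titer severalfold, yet position has not been shown to explain this kind of gain in a native producer. Your integration would also add copies, and empty vector cannot distinguish the two changes. Some labs see a gain from relocation alone and others just recover the starting titer, so find out how your isolate behaves.

Remove from the native locus every gene your construct carries, and confirm that rapamycin production stops. Integrate the isolate's own cluster into both that mutant and the parent. Use qPCR and junction PCR to verify the clones, since ΦC31 vectors can enter secondary sites. Then ferment several independent relocated, two-copy and empty-vector clones beside the parent, and compare their distributions.

Relocated clones at empty-vector level, with two-copy clones higher, point to dosage. Intermediate ones suggest that relocation and dosage both contribute. If they match the two-copy clones, report that one relocated copy suffices, and exclude sequence differences and leftover native genes before accepting your colleague's explanation.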